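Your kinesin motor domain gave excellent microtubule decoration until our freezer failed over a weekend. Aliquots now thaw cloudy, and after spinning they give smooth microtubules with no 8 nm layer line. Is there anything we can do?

Those aliquots are probably beyond useful rescue, so I'd start a fresh prep now. The cloudiness suggests that the motor aggregated while warm, and your spin is removing most of it. What stays soluble may be too dilute to decorate, or inactive as well.

One test will tell you which. Spin an aliquot at about 100,000 g for 10 minutes at 4 °C and measure the supernatant by Bradford or gel, since nucleotide inflates the A280. Mix about 2 µM motor with 5 µM taxol-stabilized microtubules and 2 mM fresh MgAMPPNP for 15 minutes, then pellet at room temperature alongside a control without microtubules. Use nucleotide and tubulin that weren't in that freezer, because both could have suffered too.

If the motor pellets only with microtubules, pool the supernatants, concentrate to your previous working concentration, spin again and make grids that day, using two applications. If only a fraction binds, you can select it by pelleting with microtubules and AMPPNP, then releasing with 5 mM MgATP and about 200 mM KCl. Desalt before use and expect a low yield. If little remains or nothing binds, discard it, as refolding is rarely worthwhile.

Snap-freeze the replacement in single-use aliquots with 10 to 20% sucrose and about 50 µM MgATP, and split them between two freezers. Remove the sucrose before making grids.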